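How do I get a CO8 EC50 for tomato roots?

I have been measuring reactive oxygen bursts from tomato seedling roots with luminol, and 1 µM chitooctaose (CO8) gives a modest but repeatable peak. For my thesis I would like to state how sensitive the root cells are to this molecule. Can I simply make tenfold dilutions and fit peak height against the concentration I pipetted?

Best answer: That fit assumes the CO8 stays intact, but root chitinases chop it into weaker elicitors. Medicago roots can dispose of about half in 10 minutes, and washing may not help because live tissue keeps releasing enzyme. You need to slow the cleavage while the roots are responding. In Medicago, acetazolamide does this, giving a larger burst and earlier, more sensitive calcium responses. You will have to check how well that carries over to tomato.

Cut 5 mm segments and leave them overnight in 200 µL water per well. Next morning, give half the wells 1 mM acetazolamide for 30 minutes and the others solvent. Aim for 0.1% DMSO everywhere, make sure the compound dissolves, and match the pH.

Swap the liquid for 200 µL containing CO8, 10 µg/mL horseradish peroxidase and 20 µM luminol. **Put 1 mM acetazolamide in this mixture too for the pretreated wells**, or you remove the protection just when it is needed. Cover roughly 0.1 nM to 10 µM in both sets, extending the range if a plateau is missing, and include wells without CO8. Read immediately and through the whole burst, say for 40 minutes.

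Subtract each set's own blank and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes steepness. Let the tops differ and quote both EC50 values. The protected one should be nearer the cells' sensitivity, though it is still apparent because some CO8 is lost. How far it will move is uncertain.

To verify protection, follow CO8 in timed samples from both sets by MALDI-TOF with a 2,5-dihydroxybenzoic acid matrix, and inspect your stock for shorter oligomers. If loss without inhibitor is negligible, drop it. Acetazolamide also blocks carbonic anhydrases, so try it with a non-chitin elicitor such as flg22 and with peroxide in tissue-free wells. Changes there point to side effects.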